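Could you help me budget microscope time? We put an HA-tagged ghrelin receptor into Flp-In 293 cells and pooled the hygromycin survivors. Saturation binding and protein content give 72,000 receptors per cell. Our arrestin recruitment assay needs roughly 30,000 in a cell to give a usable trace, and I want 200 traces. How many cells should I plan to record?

Budget a range, because 72,000 is only an average. Despite a shared integration site and hygromycin resistance, some receptors give pools running from undetectable to very bright. Keeping that mean, make 0%, 25% or 50% of cells negative, with the rest lognormal at coefficients of variation from 0.35 to 1.5. Divide 200 by each scenario's fraction above 30,000. The narrowest needs just over 200 recordings, and the broadest about 500. These are only stress tests, so before booking, measure the actual distribution by anti-HA flow cytometry against parental cells.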